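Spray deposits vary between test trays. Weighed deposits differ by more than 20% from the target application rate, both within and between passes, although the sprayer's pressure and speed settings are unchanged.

My first suspect is an uneven spray pattern, since deposits vary within a pass. Clean the nozzles and filters, collect each nozzle's output for a minute, and replace any more than 5% from the mean. For 110° flat fans, start with 50 cm spacing, 50 cm above the tray surface. With a single nozzle, use an even-spray tip and keep trays central.

Next, actual pressure and speed can vary despite fixed settings. Bleed the lines, watch a gauge at the nozzle, time several passes, and start and stop spraying about a metre clear of the trays. Shield the area from draughts.

Weighing may also contribute. At 200 L/ha, 100 cm² receives only 0.2 g, which is easily obscured by evaporation or a heavy tray. Use light collectors, cover them immediately and weigh to 1 mg.

To separate these, spray water over a three by three grid of dishes for five passes. Persistent stripes along the direction of travel indicate nozzles or height, heavy ends suggest acceleration, and shifts in whole passes point to pressure or speed. Also pipette a known amount into a spare dish and weigh it after your usual delay to check the measurement.

Aim for deposits within 10% of target. If that proves impossible, place collectors beside each tray and reject trays outside a preset tolerance.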